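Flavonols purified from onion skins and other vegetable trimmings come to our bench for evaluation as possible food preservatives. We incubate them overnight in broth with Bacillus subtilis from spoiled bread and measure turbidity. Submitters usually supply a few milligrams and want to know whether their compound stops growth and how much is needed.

1. Prepare 8, 16, 32, 64, 128, 256 and 512 µg/mL, even when material is scarce. One high dose cannot stand in for the rest. Some flavonols inhibit Staphylococcus aureus across only one or two dilutions, with growth above and below, whereas others need the upper end.
2. Match the solvent throughout and subtract cell-free compound blanks, because solvent affects growth and pigment or precipitate can mimic it.
3. Read every well, and keep any compound that halves growth anywhere in its row. A cloudy top well does not rule out a clear one lower down.
4. Report the lowest reproducibly growth-free concentration as the minimum inhibitory concentration (MIC), diluting further if the bottom well is inhibited. List higher concentrations that permit growth, since submitters may assume that more works better.
5. Verify any reversal in a fresh series read hourly for 24 hours. Findings are mixed even in S. aureus, and our organism may behave differently.
6. Write "MIC > X" only after growth throughout a series, because that statement also covers the lower doses.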